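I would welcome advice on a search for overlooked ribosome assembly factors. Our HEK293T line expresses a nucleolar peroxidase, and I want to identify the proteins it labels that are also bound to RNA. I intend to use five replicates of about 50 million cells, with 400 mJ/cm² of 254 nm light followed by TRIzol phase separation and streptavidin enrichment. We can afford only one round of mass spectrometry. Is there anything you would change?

I would change the crosslinker. For this cell line and extraction, a light formaldehyde treatment delivers substantially more protein than your UV dose, and it is effective in the nucleolus. UV offers no compensating purity on the usual markers, since both treatments exclude histone H3 and actin and both give RNase-dependent recovery of known binders.

Finish the one-minute labeling first. Then incubate the cells at room temperature in 0.1% formaldehyde for 10 minutes, and stop the reaction with 125 mM glycine for 5 minutes. Collect the interphase, digest with RNase, extract again and take the organic-phase protein to your beads.

When filtering, be lenient with proteins that carry RNA recognition motifs. They can survive the procedure uncrosslinked, so demanding strong enrichment over that control can lose true binders.

Assembly factors sit in large complexes, and some may be captured through their neighbors. Test direct contact by blotting UV captures against uncrosslinked ones, treating only a positive as decisive. Spend your one instrument booking on the formaldehyde samples.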